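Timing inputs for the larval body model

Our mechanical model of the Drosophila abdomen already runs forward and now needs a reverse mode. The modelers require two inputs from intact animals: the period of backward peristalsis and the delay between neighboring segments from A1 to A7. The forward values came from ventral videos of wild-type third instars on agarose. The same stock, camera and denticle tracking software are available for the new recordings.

Record larvae with a dental floss filament tied around the thorax. This lasting constriction induces bouts of 3–10 backward waves. Undisturbed larvae rarely exceed two, and a poke acts only briefly.

1. Tease out one filament and loop it in an overhand knot ahead of the first abdominal denticle band, so the measured segments stay free.
2. Tighten until it indents without cutting, trim the ends, and leave it on so the stimulus persists. Pilot the tension, which is not standardized: tighten slightly if bouts fail to appear, and tie a fresh larva more loosely if peristalsis stops.
3. Place the larva on thin 0.8% agarose and invert the dish to show the bands. Wait 30 seconds, then film for 1–2 minutes at 30 frames per second.
4. Keep straight bouts of at least three waves, because bending distorts segment lengths.
5. Find A7's dominant frequency f, giving period 1/f. For segments significantly coherent with A7, divide unwrapped phase in degrees by 360f. Regress these delays on segment number and take the slope's magnitude.
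6. Label both inputs as constriction-induced, because spontaneous reversals may run at another speed.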